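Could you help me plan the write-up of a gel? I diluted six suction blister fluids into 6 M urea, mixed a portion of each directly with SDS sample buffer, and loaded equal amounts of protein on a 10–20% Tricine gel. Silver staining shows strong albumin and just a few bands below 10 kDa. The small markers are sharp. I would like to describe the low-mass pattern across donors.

Go ahead and score the bands against your markers, comparing donors at equal loading. A sparse pattern calls for re-extraction with RapiGest or trifluoroacetic acid when the fluid has been ultrafiltered in urea alone, because many peptides then fail to reach the filtrate. Your samples went directly onto the gel, so there was no filter at which to lose them, and re-extraction is unnecessary. Record each band's approximate mass and relative intensity, and report these as the small species detectable by silver staining at that load.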